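A contrast agent chemist naturally assumes that doubling the concentration doubles the effect, and fits one slope. Peptide-bearing gadolinium agents can gain potency with concentration, probably by associating, so that slope exaggerates their strength when dilute.

A protein chemist similarly assumes that unfolding is all or nothing. Anchoring one loose helix can then masquerade as a large gain in whole-protein stability, probably because the optical signal merges separate transitions. In each case, what was taken for granted distorts what was measured.

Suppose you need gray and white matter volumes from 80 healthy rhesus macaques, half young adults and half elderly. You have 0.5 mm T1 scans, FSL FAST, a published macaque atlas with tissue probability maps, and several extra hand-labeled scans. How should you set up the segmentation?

Look for what the fit would have to take on trust, since errors there spread to its estimates.

| Case | Taken on trust | Estimate affected |
|---|---|---|
| Agent | Constant potency | Slope |
| Protein | Two states | Stability gain |
| Brain | Atlas priors | Tissue volumes |

In adult humans, standard MNI priors can skew FAST even when used just to initialize, and cohort averages inherit some of the skew. A macaque atlas may do likewise, distorting the apparent age difference in an unknown direction.

Begin without priors, then warp and average the partial volume maps within each age group. Resegment with these priors at both initialization and final classification (`-A`, `-a`, `-P`). Because the evidence is human, confirm the choice against your hand labels, comparing each tissue's overlap and signed volume error with atlas-seeded and prior-free runs.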